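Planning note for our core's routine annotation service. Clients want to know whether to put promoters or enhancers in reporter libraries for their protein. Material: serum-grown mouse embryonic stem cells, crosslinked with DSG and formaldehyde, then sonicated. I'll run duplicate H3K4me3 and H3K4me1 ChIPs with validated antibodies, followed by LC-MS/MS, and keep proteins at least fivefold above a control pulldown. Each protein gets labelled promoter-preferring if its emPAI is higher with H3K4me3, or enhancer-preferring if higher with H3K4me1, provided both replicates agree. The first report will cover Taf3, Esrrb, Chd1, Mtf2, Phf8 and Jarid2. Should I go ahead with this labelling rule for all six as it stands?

My rule measures which histone mark brings down more of a protein, while clients will read it as which kind of element the protein occupies. I need those to agree for all six.

emPAI is coarse, but comparing a protein with itself cancels much of its detection bias. Validated antibodies, the fivefold cutoff and replicate agreement deal reasonably with background and noise. None of them helps if a mark reproducibly points to the wrong element, and H3K4me1 occurs around promoters as well as at enhancers.

Taf3 and Phf8 bind H3K4me3 through PHD fingers, and Chd1 concentrates at active promoters. Those sites are rich in H3K4me3 and centrally depleted of H3K4me1, so flanking signal is unlikely to reverse their labels. Esrrb binds largely at distal enhancers, so an H3K4me1 preference would mean what I intend.

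Mtf2 and Jarid2 are different. They are PRC2 accessory subunits, and in serum-grown embryonic stem cells they concentrate at CpG islands, especially bivalent promoters. These carry H3K4me3, which might rescue the rule, but at modest levels, and they often carry substantial H3K4me1 across the surrounding Polycomb domain. My H3K4me3 pulldown will be dominated by active promoters with little PRC2. Double crosslinking also helps tie these proteins to neighbouring H3K4me1 nucleosomes. Either could therefore score higher with H3K4me1 in both replicates while sitting at promoters. I can't predict the ratio confidently, but an enhancer label would be uninterpretable and could send a client to build the wrong library.

That risk is too substantial to apply the rule unchanged to all six. I'll use it for Taf3, Phf8, Chd1 and Esrrb, and assign Mtf2 and Jarid2 from the positions of their peaks relative to transcription start sites in existing ChIP-seq data from serum-grown cells, reporting their emPAI ratios only as histone-mark associations.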